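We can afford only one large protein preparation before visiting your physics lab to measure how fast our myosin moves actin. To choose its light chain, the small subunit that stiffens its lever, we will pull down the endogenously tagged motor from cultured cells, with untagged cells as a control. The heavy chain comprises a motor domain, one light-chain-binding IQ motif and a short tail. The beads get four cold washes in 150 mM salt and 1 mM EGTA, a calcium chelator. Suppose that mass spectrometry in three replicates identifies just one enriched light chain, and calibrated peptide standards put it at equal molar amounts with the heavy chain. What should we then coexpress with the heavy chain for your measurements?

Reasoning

The main question is whether the washes could have removed the real partner. EGTA strips calcium from calmodulin and related light chains, which weakens their hold on some IQ motifs, and losses compound. Keeping 90 percent at each of four washes would leave only about 66 percent. But that would show up as a shortfall of light chain relative to heavy chain. You have one binding site and a calibrated ratio of one to one, so the site is essentially full after washing, and the wash buffer contains no protein that could have refilled it.

A substitute could conceivably have moved in earlier, in the lysate. To give your result, though, it would have to displace nearly all of the native chain in all three replicates, then stay bound through every wash. Partial exchange should leave two enriched light chains, and you see only one. Sticking to the beads is an equally poor explanation, since it would also occur with untagged cells and would have no reason to match the amount of heavy chain. Endogenous tagging also makes it unlikely that excess motor has outrun its usual partner.

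Peptide calibration has some error, so perhaps a tenth of the cellular motors could carry something else, or nothing. That deserves a thought because motors in a gliding assay share a filament, and a few that bind without stepping properly can slow the rest. However, the pulldown only selects which gene you express. Any minority in those cells will not be carried into the new preparation, and it would not change which light chain is the predominant partner. With a single IQ motif, there is also no second position on the lever waiting for a different subunit.

Coexpress the heavy chain with the one light chain that the mass spectrometry identified. On those results, I would be confident that it is the right choice for our speed measurements, and you can go ahead with the large preparation.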